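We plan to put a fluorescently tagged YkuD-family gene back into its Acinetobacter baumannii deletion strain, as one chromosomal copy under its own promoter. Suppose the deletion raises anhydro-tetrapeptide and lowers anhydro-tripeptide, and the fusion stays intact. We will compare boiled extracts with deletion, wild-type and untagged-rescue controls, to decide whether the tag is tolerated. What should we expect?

Overexpression could hide a partly disabled fusion, but your single copy and native promoter limit that risk.

You are reading an enzyme's performance from debris, whose makeup depends on both its origin and its later handling. These fragments reflect the wall, so losing a periplasmic transpeptidase can resemble losing a cytoplasmic carboxypeptidase. That matters to anyone naming the reaction or compartment. You are asking only whether the tagged protein does what the untagged one does, and restoration answers that by either route.

Go ahead with the extracts as planned, using matched cultures. A functional fusion should bring anhydro-tetrapeptide down and anhydro-tripeptide up to the untagged-rescue levels. An inactive one should resemble the deletion, and an intermediate profile suggests partial function. Keep the construct if it matches the untagged control.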